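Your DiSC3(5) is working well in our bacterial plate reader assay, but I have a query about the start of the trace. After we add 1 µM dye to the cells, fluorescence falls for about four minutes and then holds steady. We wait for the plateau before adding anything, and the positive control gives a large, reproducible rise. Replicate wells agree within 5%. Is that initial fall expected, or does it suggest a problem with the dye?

Yes, that fall is expected and shows that the dye is working. DiSC3(5) is positively charged and accumulates in polarized cells, where it quenches its own fluorescence. The plateau means uptake has reached equilibrium, and depolarization then releases the dye, giving the rise you see with your positive control.

Four minutes is a normal settling time and your replicates agree well, so carry on as you are. Keep cell density consistent between runs, since it affects the depth of the fall. When you try a new compound, include a well with dye and compound but no cells, because some compounds alter the fluorescence directly.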